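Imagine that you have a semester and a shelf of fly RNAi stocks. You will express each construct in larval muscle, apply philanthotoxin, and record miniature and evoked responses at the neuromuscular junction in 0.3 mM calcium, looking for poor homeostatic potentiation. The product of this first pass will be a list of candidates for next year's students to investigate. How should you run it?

Run the whole screen at 0.3 mM, just as proposed. Low calcium misleads people when they take a block there as proof that a gene is required. Some genotypes, including muscle knockdown of Rab11, fail in that bath and recover at 1.5 mM, so a claim of requirement needs both concentrations.

But look at what you are delivering, which is a candidate list. A line with a calcium-sensitive defect fails at 0.3 mM, and so does a line that is blocked at both concentrations. You want both kinds, and this one bath catches them. Telling them apart belongs to the follow-up.

So, for each line and your driver control, record untreated muscles and muscles exposed to 15 μM philanthotoxin for 10 minutes. Divide the average evoked response by the average miniature to get quantal content. When miniatures fall by half, a fully compensating line doubles that value. Put the lines that fall clearly short of the control on your list, as candidates identified at 0.3 mM calcium.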